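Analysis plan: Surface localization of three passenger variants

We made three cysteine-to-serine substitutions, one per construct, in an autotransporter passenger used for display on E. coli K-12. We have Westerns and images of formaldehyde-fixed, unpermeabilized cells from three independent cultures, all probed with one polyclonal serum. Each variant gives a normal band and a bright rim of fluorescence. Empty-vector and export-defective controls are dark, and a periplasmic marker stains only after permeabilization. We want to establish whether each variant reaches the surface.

Serum staining can mislead when a variant is present on a Western but dark on cells, because a substitution may hide the epitopes of a passenger that was exported normally. Here every variant stains intact cells. The serum evidently recognizes each one from outside, so we will read the images directly as evidence of export.

1. We will confirm the controls for each imaging session. Empty-vector cells define background. The export-defective strain and the periplasmic marker show whether antibodies stayed outside the cells. Any session with failed controls will be repeated.

2. We will check that each variant's Western band runs at the wild-type position, and record its intensity relative to a loading control.

3. We will outline cells in the transmitted-light images so that fluorescence does not influence which cells are selected. Visibly damaged cells and inseparable clumps will be excluded by the same rules in every sample.

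4. We will measure background-subtracted fluorescence per cell, comparing only images taken with identical settings in the same host strain. The positive threshold will be set from the empty-vector cells before the variants are scored.

5. For each culture, we will report the fraction of positive cells and their median intensity beside wild type. The independent culture will be the unit of replication, and all three values will be shown with representative images.

6. We will call a variant exported when its rim staining is reproducibly above the negative controls. Protease treatment, tagged constructs and supernatant blots are unnecessary for that call.

7. We will limit the conclusion to arrival at the surface. Brightness reflects antibody binding as well as protein abundance, so modest intensity differences will be described without converting them into export efficiencies.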